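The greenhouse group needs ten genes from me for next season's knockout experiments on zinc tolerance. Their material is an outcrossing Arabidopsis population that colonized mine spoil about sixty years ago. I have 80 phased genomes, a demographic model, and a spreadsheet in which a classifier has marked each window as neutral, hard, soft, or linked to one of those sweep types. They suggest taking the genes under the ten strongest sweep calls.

My shortlist depends on what those linked rows contain. In a population this young, tolerance alleles may be short of fixation. Classifiers built from finished sweeps tend to file even centered partial hard sweeps under linked, and only occasionally under soft.

Before ranking genes, I'll add training classes for partial hard and partial soft sweeps (ending frequencies 0.20 to 0.99), plus a linked class apiece, then rescan and include central partial calls. Most overlooked hard sweeps should surface, with the old categories largely unharmed. This isn't settled everywhere, so I'll verify it on withheld simulations.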